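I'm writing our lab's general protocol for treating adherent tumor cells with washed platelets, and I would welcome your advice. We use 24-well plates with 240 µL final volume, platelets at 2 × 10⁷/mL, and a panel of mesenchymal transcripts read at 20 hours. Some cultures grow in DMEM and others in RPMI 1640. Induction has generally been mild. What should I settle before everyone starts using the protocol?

Settle calcium first. It can mute the response, most likely by permitting platelet activation on the way to the cells, so simply mixing everything together could make responsive cultures look sluggish.

Write in an EGTA addition between the medium change and the platelets, with no waiting afterward. Aim initially to match the medium's calcium. For DMEM, that means about 2 mM, or 4.8 µL of 100 mM stock in your 240 µL. Include a warning that more than 3 mM can suppress induction almost completely.

Require users to calibrate this step, since it rests on limited evidence. In DMEM, they should try 0, 1, 1.5, 2, 2.5 and 3.5 mM. RPMI 1640 has only about 0.4 mM calcium before serum, so scale that series down around the complete medium's calcium level. Never copy the DMEM dose across.

At every concentration, run platelets beside buffer and 20 ng/mL TGF-β. Reject doses that loosen cells or change either control, and use whichever remaining dose gives the most vimentin induction. Record untreated expression too, because high starting levels make fold increases look mild.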